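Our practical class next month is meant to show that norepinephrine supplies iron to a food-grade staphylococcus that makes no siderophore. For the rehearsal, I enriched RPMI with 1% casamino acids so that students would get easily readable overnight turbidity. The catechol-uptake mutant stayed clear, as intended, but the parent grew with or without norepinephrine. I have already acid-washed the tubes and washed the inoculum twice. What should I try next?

Try leaving out the casamino acids. They can contain catechol-like substances that ferry iron through the parent's transporter, so your negative control may already have an iron carrier that the mutant cannot use.

Not every product necessarily does this. Rehearse both strains without norepinephrine in enriched and plain RPMI, each with and without about 20 µM FeCl₃. Suspect the enrichment if it favors the parent and iron evens things out, then confirm by complementation. Teach with plain RPMI, adding purified amino acids if needed, once norepinephrine rescues only the parent there.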